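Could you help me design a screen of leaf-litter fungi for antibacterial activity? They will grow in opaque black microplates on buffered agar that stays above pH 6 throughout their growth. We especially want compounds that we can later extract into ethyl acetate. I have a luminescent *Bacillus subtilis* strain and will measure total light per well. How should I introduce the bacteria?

Most people would worry that fungal acid will put out the light, but your agar stays too near neutral for that. I would think instead about the distance between where a compound is made and where it must act. When a matrix lies between them, outlying targets may never be exposed, and so appear unresponsive. In fish retinas, cells under leftover eye jelly stain faintly and get missed, probably because the dye has trouble reaching them.

An agar overlay could shelter your bacteria similarly, particularly from the greasier compounds that your solvent favours. With bacterial producers and a *Staphylococcus aureus* reporter, overlays can leave a luminous rim of survivors, apparently through poor diffusion, and the summed light hides real producers. For your organisms this is only a suspicion, since the effect varies with the reporter.

I would start by adding the reporter in broth, 100 µL per well at about 5 × 10^5 CFU/mL. First try broth and agar side by side on known nonproducers and a known producer of a hydrophobic antibacterial, and image the plate. If the problem applies, that producer should show a bright ring in agar and go dark in broth. Read at 24 and 48 hours, and guard against mere competition by requiring hits to fall to the blank mean plus four standard deviations or below.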